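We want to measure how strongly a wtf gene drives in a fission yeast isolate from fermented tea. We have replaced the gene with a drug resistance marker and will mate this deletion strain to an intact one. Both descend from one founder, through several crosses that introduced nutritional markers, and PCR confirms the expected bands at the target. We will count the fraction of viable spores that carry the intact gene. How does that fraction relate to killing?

Meiosis gives half the spores the driver, and its antidote protects them. If a fraction k of the others die, driver transmission is T = 1/(2 − k).

This assumes that nothing else supplies antidote, which a shared founder cannot guarantee. During an ordinary cross, a paralog can acquire driver sequence, apparently by gene conversion, and protect spores that inherit it. Target PCR will miss this.

Let p be the fraction of driver-free spores inheriting a fully effective suppressor. That class now survives at 1 − k(1 − p), so

T = 1/[2 − k(1 − p)].

With recombination fraction r between the loci, p is r if only the driver parent has the suppressor, 1 − r if only the deletion parent does, and 1 if both do. In the last case T is 50%, however strong the driver. One transmission value cannot separate k from p, so examine the parents before mating.

1. Rank the other wtf genes by protein similarity to the poison. Prioritize close antidote-only paralogs, which lack the short poison transcript or its start codon near exon 2. Include imperfect matches.
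2. In both actual parents, amplify the target and candidates from unique flanking DNA and Sanger-sequence them completely. Use long reads if candidates are numerous, since short reads can be misassigned.
3. Align each allele to its reference, the other parent's allele and the driver. Look for copied tracts, especially in the last exon, and compare repeat counts and C-terminal residues.
4. Replace any suspect stock with a verified one, or delete the suspect locus in both parents. Compare crosses with and without it, because similarity only nominates suppressors.

The suppressor-free cross gives k = 2 − 1/T. Estimate r from driver-bearing spores alone, since killing distorts the rest. In a double heterozygote, expect spores lacking both genes to be depleted.

If drive is absent, test a single integrated copy against empty vector in a divergent isolate before calling the gene inactive. How often such suppressors arise is unknown, and this screen cannot find unrelated ones.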